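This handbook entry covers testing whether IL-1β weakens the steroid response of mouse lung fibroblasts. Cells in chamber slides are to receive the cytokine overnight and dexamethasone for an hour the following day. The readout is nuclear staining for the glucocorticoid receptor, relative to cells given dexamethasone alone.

Changing to steroid alone is customary, but can hide inhibition. In A549 cells, IL-1β lowers nuclear receptor by about 30% only when it stays after pretreatment. Fibroblasts need their own check.

1. Run steroid-only, pretreatment-only and continuous-exposure chambers together, with identical medium changes so that handling matches.
2. In the continuous arm, add IL-1β again with the steroid at the overnight concentration, so exposure never lapses.
3. Compare the two pretreated arms directly with a confidence interval, because their difference shows what removal costs.
4. Keep IL-1β in routinely if continuous exposure inhibits more.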